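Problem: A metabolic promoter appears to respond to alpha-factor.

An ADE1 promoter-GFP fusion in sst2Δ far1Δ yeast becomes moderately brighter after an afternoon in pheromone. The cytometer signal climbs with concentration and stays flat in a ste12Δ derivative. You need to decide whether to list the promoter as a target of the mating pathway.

Pheromone-treated cells change shape and can accumulate three- to fourfold more reporter under any promoter, even without Far1. Like true induction, this depends on dose and Ste12, so brightness alone cannot identify a target.

Treat matched PGK1 and TDH3 promoter reporters alongside yours. Subtract treatment-matched autofluorescence, divide by linear side scatter, and calculate treated over untreated. Check that the controls approach one, and cross-check by dividing your raw fold change by theirs. List the promoter only if its corrected response clearly differs from one and mRNA measurements agree.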